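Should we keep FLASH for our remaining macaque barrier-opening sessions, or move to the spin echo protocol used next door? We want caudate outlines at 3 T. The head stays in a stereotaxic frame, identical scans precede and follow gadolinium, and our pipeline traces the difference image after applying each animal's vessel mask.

The thing to ask of any tracer map is whether tracer still in transit can be counted as having arrived. That requires its signal to survive into the image you measure. On a lone post-contrast FLASH it does, and bright vessels can enlarge the outline. That is the reason for using T1-SPACE, a turbo spin echo that suppresses flowing blood, at TR 700 ms and TE about 6.4 ms. Its record across labs is mixed, so anyone adopting it should compare it with gradient echo.

Your subtraction already removes the anatomy, however, and your mask removes the vessels. FLASH is workable under exactly those conditions, so finish the series with it.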